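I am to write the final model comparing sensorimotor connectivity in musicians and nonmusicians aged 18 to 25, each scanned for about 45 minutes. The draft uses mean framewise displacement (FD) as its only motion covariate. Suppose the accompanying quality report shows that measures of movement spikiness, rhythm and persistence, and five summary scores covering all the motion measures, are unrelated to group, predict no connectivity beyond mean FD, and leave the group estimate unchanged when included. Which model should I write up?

My first instinct is to distrust a lone motion covariate. In people this age, overall magnitude accounts for only about half of the variance across FD features. Two groups can share an average while one moves in sharper bursts or at different frequencies. That would worry me if the draft dismissed motion solely because the means were similar.

But the report covers exactly what I would ask. Do the other aspects of movement distinguish musicians from nonmusicians? They don't. Do they tell me anything about connectivity once mean FD is in the model? They don't do that either. Does the estimate move when the summary scores go in? It stays put. Those are the conditions under which mean FD is adequate, and I don't need to know what produces the other motion patterns to see that.

Insisting on five more covariates would spend degrees of freedom without changing the answer. I'll keep the draft's model with mean FD, put the existing expanded fit beside it in the supplement, and write up the result.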